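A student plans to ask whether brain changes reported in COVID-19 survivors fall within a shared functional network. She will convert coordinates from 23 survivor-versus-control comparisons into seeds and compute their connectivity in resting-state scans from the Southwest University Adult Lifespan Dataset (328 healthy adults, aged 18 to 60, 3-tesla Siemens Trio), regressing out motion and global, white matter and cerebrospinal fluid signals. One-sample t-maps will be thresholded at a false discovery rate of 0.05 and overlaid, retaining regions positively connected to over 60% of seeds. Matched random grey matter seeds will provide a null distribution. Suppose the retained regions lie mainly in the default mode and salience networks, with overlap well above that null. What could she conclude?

Default mode and salience regions are widely connected, so almost any collection of seeds might converge on them. However, matched random grey matter seeds share that tendency, and the observed overlap is well above theirs, so generic connectivity is an unlikely explanation. Healthy scans suit the question, because they show which network the reported locations normally belong to, although they do not measure connectivity in survivors or establish what caused the changes.

She can conclude that the brain changes reported in COVID-19 survivors, though anatomically scattered, map onto a shared functional network, mainly involving default mode and salience regions, more consistently than expected by chance.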